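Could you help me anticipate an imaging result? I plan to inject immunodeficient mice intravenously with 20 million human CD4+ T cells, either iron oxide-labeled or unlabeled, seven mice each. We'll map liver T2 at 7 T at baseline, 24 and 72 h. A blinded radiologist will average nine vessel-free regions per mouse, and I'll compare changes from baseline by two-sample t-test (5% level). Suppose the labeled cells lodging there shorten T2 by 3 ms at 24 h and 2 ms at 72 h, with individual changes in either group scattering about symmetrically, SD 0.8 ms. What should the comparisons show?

Let's begin with what T2 mapping relies on, which is reasonably still tissue whose signal lasts through several echoes. Mouse liver moves with breathing and has a short T2 at 7 T, roughly 10 to 20 ms. Could iron push it below what we can fit? It would have to fall to around the first echo time, and a 3 ms drop won't do that with suitably short echoes. Motion and fitting noise are already included in our 0.8 ms scatter.

The t-test, in turn, relies on independent, roughly normal values with similar spread. Counting nine regions separately would inflate our sample, but we average them to one change per mouse, and those changes are symmetric with equal SDs.

Our standard error is then 0.8 times the square root of 2/7, or 0.43 ms. With 12 degrees of freedom, the critical t is 2.18, so we need an observed difference of about 0.93 ms.

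We should therefore see significantly greater T2 shortening in the labeled group at both times. At 24 h we expect t near 7.0, with p below 0.0001, and at 72 h t near 4.7, with p around 0.0005. Power is essentially 100% and about 99%, respectively, with 95% confidence intervals of about ±0.9 ms.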